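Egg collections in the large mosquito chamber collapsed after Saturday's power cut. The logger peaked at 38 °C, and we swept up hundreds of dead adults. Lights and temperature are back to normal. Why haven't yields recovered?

Most likely you lost many laying females, and the survivors are heat damaged.

1. Fewer females are laying, and their developing eggs may have been lost. Replace sugar and water, offer blood and collect three days later. Normal clutches from 20 individually housed fed females mean you're mainly short of adults.
2. Heat can reduce fertility, especially in males. If clutches or hatch remain poor, add unexposed young adults of both sexes.
3. The humidifier or light timer may not have reset. Check humidity independently and confirm that darkness falls on schedule.

If two feeds bring little improvement, restock from unexposed larvae or a backup colony, allowing two to three weeks. Meanwhile, keep all eggs for rebuilding.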